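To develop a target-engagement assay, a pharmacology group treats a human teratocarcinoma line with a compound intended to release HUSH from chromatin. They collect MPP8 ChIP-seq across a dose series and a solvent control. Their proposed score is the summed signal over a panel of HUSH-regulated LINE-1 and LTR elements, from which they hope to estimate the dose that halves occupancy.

The panel includes LTR elements, where TRIM28 complexes can hold MPP8 without HUSH. The score therefore equals HUSH-bound MPP8 plus independently bound MPP8. If dosing lowers the first term and raises the second, an effective compound can appear inactive or seem to recruit HUSH. Isolating the first term requires TASOR, the defining subunit. Profile it at every dose, including solvent, and fit occupancy to normalized TASOR(dose)/TASOR(solvent). Plot MPP8 separately for TRIM28-bound and unbound elements. Opposing changes are known only from mouse stem cells, so those plots will test for them here.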